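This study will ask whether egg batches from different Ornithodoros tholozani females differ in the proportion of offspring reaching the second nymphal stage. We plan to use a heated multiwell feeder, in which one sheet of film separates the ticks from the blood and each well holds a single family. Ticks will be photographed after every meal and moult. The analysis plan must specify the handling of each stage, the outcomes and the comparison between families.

Ticks will enter the multiwell feeder only as nymphs. It is still a membrane feeder, and practical experience is that larvae of this species feed poorly through membranes, so there could be too few offspring left to compare. Larvae will instead be immersed in blood. This has sustained successive generations from one source population, with larval mortality averaging under a tenth, although it is not proven superior.

1. We will keep hatchlings dark at 25°C and 80% relative humidity, and feed them at 14–32 days old, matching ages across families.
2. We will obtain heparinized bovine blood, no more than a week old and PCR-negative for Borrelia. A few pilot tubes will establish how many larvae each family must contribute.
3. Five siblings will share 100 µL of blood in a 1.5 mL conical tube, held overnight in a 35°C water bath. The hours will be logged.
4. After removing the blood, we will wash the larvae three times in phosphate-buffered saline and dry them on tissue.
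5. Engorged larvae will return to the incubator in separate tubes, each with two lid holes covered from inside with breathable tape. Unfed larvae will be offered blood a week later.
6. Nymphs will feed through Parafilm, five of one stage over 1.5 mL of blood, for an hour at 37°C. The tick side will carry lipids extracted in 2:1 chloroform and methanol from a single source of acaricide-free dog hair, with the solvent fully evaporated in a fume hood. For first-stage nymphs, we will perforate the film with a 23-gauge needle.

Engorgement, death and moulting will be reported separately, since a surviving larva may never become a nymph. We will compare families on second-stage nymphs per larva originally exposed, using a binomial model that allows for shared tubes and feeding dates.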